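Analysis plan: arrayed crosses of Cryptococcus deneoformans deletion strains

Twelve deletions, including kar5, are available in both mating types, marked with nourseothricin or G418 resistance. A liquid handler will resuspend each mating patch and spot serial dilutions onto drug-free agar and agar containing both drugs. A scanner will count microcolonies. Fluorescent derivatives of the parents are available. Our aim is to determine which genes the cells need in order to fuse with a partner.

A microcolony appears on both drugs when two cells fuse and their product then divides repeatedly. The scanner therefore reports fusion multiplied by outgrowth. Nuclei often fuse early in this species, and blocking that step can reduce outgrowth even though dikaryons can form. Losing KAR5 from just one parent can cut counts three- to fourfold with cell fusion intact, so we will not classify genes from counts alone.

1. We will establish karyogamy timing in our background by labeling parental nuclei in different colors and examining early products. Only a nucleus with both colors will count as fused, because unisexual growth also yields monokaryons.

2. Each array will carry wild-type, one-mutant and two-mutant crosses, since a normal partner may not rescue the defect.

3. We will include spots with three to four times more cells, adjusting after a pilot dilution series.

4. Frequency will be double-resistant colonies divided by drug-free colonies, each corrected for dilution. Relative recovery, R, will be mutant frequency divided by wild-type frequency.

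5. The deciding measurement will require no growth. With one parent fluorescent, we will examine about 100 pairs joined by conjugation tubes per cross at 24 hours. The fraction with signal in both cells, divided by the wild-type fraction, will be F.

6. Low F will identify a fusion defect. Low R with F near 1 will be reported as probable loss after fusion. R/F will estimate relative outgrowth, provided that pairs form equally often.

7. For strains with probable loss after fusion, we will look for accumulated products with unfused nuclei and follow individual products to see whether they grow.

Without that tracking, arrest or death remains an inference, and Kar5 may have other functions. The link to karyogamy timing rests on two species and few backgrounds, so our pilot will set our expectations. We will draw no conclusions about solo unisexual development.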